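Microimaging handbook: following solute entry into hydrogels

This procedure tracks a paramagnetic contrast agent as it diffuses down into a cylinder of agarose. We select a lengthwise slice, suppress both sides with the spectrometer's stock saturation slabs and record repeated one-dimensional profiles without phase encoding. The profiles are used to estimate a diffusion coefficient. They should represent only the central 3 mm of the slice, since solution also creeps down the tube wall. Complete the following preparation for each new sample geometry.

1. Image a plain gel with phase encoding and experimental timing, with and without saturation. Thick slabs have gradual edges, so the surviving column can be several times wider than drawn.
2. Position slabs of thickness T at ±(T + G)/2, starting with gap G at 3 mm or slightly more. Some systems need no overlap, and starting there could erase the column.
3. Reduce G gradually, going below zero only while the centre stays bright enough. Closer slabs also saturate the gel you want.
4. Average about ten transverse profiles per setting to measure half-maximum width and retained centre signal. Divide outside signal by total signal for both that width and the intended 3 mm, because the first figure flatters broad columns.
5. Adopt the narrowest setting with adequate temporal SNR and record its measured width. Gaps borrowed from other instruments may not transfer.
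6. If none suffices, program two thin, sharp inner bands and two thick outer bands. Edge width scales roughly as thickness over time-bandwidth product, so the thin pair defines the column while the thick pair removes the rest.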